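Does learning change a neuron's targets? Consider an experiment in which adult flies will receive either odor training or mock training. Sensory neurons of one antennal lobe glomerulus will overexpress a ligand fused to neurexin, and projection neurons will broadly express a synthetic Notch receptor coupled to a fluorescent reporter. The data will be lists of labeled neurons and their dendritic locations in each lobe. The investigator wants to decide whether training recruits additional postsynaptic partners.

Most people would confirm that the ligand overlaps an active-zone marker and then compare cell counts between groups. However, an overexpressed neurexin fusion can label projection neurons of the wrong glomeruli even while reaching active zones. Extra cells after training could therefore be non-partners, and subtracting the mock group would not show that they were connected.

Synaptobrevin and syndecan fusions restrict uniglomerular labeling to donor glomeruli, although they can overlook partners or an entire glomerulus. That selectivity covers a few glomeruli with one receptor design, and different laboratories obtain different results. Validate the tracer locally before comparing groups.

1. Express synaptobrevin and syndecan fusions separately in the donor neurons, with the neurexin construct as a third arm. Use a broadly expressed receptor bearing neuroligin's intracellular domain.
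2. In untrained flies, examine 10–20 lobes per ligand. Count labeled uniglomerular neurons whose dendrites lie inside the donor glomerulus and those whose dendrites lie elsewhere. Do the same in driverless controls. This count is the decisive step, because it tests the ligand against cells known to be unconnected.
3. Where mismatches exceed background, try a different domain or less ligand, and repeat the count.
4. Where expected partners are missing, stain for the receptor, add a second ligand copy and test specificity again.
5. Run the training experiment with the ligands that pass, ideally both synaptobrevin and syndecan. Hold dose constant, and keep scoring known non-partners in both groups.
6. Report the fraction of lobes in which each partner appears. Because real partners can be missed, absence from the mock group does not prove absence of a connection.

Even a ligand that passes could label nonsynaptic contacts within the correct glomerulus, which this check cannot see. Treat any training-associated cell as a candidate, and conclude that learning added a partner only after electron microscopy or paired recordings confirm the difference.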